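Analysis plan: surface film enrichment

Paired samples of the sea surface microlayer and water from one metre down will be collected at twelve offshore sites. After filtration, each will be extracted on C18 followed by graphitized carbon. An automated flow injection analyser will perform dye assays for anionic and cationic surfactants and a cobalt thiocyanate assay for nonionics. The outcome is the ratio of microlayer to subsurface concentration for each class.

Dye responses to surfactant classes are not independent: anionics suppress the cationic signal, and cationics boost the nonionic signal. These biases vary with composition, so they need not cancel in a ratio. C18 chiefly yields anionics and carbon chiefly cationics, an advantage that blending the eluates would destroy.

Each eluate will therefore be dried, redissolved and injected individually on all three channels. For each class, blank-corrected extract concentrations C and extract volumes V will give (C₁V₁ + C₂V₂)/V_sample, from which ratios will be formed. Since interference on this analyser is uncharacterized, cationic spikes will test for residual masking.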